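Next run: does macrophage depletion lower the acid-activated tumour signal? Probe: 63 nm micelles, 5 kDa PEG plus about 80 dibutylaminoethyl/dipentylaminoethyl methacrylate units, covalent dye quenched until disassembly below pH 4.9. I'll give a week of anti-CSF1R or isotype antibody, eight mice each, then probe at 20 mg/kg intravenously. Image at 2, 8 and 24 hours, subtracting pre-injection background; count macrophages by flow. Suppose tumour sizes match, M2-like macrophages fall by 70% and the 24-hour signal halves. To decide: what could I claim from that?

Let's ride along with a micelle. Within minutes we're diluted in blood to roughly 0.3 mg/ml and jostled by proteins. Could they pull us apart? We're probably a hundredfold or so above our critical micelle concentration, with long, uncharged, greasy chains beneath PEG and dye that cannot leach out. Leakage would have to rival lysosomal activation to matter, which is unlikely. Early blood-pool fluorescence would flag it.

Over hours we seep into tumour. Its fluid, around pH 6.5–7, leaves us dark, as do early endosomes. Only in a sufficiently acidic lysosome do we protonate, separate and shine. M2-like macrophages eat avidly and acidify strongly, and we should still be inside at 24 hours.

After depletion, we meet fewer of them. We might also arrive differently, because anti-CSF1R can alter tumour vessels and liver clearance. Reduced liver uptake would tend to increase our supply, while tighter vessels could explain some of the fall.

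We can claim that anti-CSF1R halves the acid-activated signal independently of tumour size, most likely by removing macrophages that take up and activate the probe. We can't assign an exact M2 share or claim exclusive specificity. That would need probe fluorescence by cell type and an always-on delivery control.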